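Growing gold clusters inside albumin is meant to give you a bright fluorescent material. You might choose defatted albumin as the cleaner template, but your clusters will be slightly dimmer. The fatty acids in ordinary albumin help, probably by giving the gold stiffer or less polar surroundings.

Now take lactoferrin, a milk protein that inhibits yeasts. Two products can bind similar amounts of iron, yet a dairy powder can be much more potent than the pure, intact protein. Fragments in the powder are probably responsible.

Each time, something you never ordered helps determine your result.

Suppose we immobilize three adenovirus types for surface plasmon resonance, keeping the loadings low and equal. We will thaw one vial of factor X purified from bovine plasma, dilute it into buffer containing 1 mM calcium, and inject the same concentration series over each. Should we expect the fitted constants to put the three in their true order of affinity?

Notice that we're treating a purchased preparation as a single substance, so whatever its minor components do will be booked to the major one. Where albumin had fat and lactoferrin had fragments, our vial may have the protease factor Xa. Those other extras seem to increase the desired activity, but don't carry that direction over. We don't know which way Xa moves a fitted constant, or whether it really acts by cutting capsids. We could get a beautifully repeatable, wrong order.

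What practical experience tells us is that Xa interferes with certain adenovirus types and spares others, so using one vial won't cancel it out. Give the whole stock 30 minutes on ice with 125 µM GGACK, which covalently blocks Xa's active site. Factor X binds the capsid through a separate domain. Then dialyze away the free inhibitor, and measure all three types.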